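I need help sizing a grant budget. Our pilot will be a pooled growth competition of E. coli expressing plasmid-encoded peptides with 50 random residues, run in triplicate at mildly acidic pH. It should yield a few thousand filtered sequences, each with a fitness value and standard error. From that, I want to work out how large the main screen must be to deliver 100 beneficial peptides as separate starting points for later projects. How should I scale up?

Base the budget on beneficial families, since each offers one separate starting point. Your filtered list can include near-identical relatives that appear in all three replicates, and one family can supply about a fifth of it. If that family is beneficial, scaling up the raw hit count will promise far more discoveries than you can deliver.

First run single-linkage clustering on the number of residue mismatches, counting the constant flanks too. Scan cutoffs from 6 to 29 and settle where the groups stop changing. Record sequence and family totals, and check how many hits sit in the biggest groups.

Next, select the member with the highest 1/SE² in each family. If k of these representatives rise significantly among F families, your rate is k/F. Calculate its binomial interval from k and F.

You should expect to need about 100F/k detectable families. These are families that survive filtering, so preserve the pilot's sequencing depth per clone as you expand. For the budget, divide 100 by the interval's lower limit, and enlarge the pilot by the ratio of that number to F.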